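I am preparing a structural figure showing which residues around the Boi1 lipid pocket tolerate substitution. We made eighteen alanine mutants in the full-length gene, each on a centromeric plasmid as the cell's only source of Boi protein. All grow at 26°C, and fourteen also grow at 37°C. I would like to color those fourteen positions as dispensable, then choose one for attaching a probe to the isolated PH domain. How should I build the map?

The usual approach is to call a position tolerant if its mutant survives the hottest plate, but that assumes the defect worsens steadily with heat. A pocket mutant can fail at 35°C and grow at 37°C, possibly because heat raises PI(4,5)P2 enough to offset weak binding. Your fourteen positions could therefore include ones that matter, and you might put the probe on one of them. Settle the classifications before coloring anything.

1. For now, label those mutants "grows at 26°C and 37°C; intermediate temperatures untested."

2. Check your incubators with an independent thermometer, since two degrees can change the answer.

3. Spot matched serial dilutions of all eighteen mutants beside wild type at 26, 30, 35, and 37°C. Score them after two days.

4. Repeat any case in which growth improves on a warmer plate. If it holds, count the mutant as conditional and take its temperature of poorest growth as restrictive.

5. Color each position by its worst growth relative to wild type, and show all four scores beside the structure. Even for mutants that pass everywhere, write "tolerates alanine at the tested temperatures" in place of "dispensable."

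6. Choose probe sites from that group, then rerun the series with the actual substitution in the isolated domain. A change tolerated in the whole protein can disable the fragment. Retest if you integrate the gene, too, because dosage may matter.

7. If you want to explain a reversal, overexpress the PI(4,5)P2-producing kinase Mss4 at the restrictive temperature beside an empty-vector control. Rescue would support lipid compensation without proving it.

Evidence for reversal is limited to a few related alleles, so I cannot predict whether any of yours will move to a different category. The four plates will tell you.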